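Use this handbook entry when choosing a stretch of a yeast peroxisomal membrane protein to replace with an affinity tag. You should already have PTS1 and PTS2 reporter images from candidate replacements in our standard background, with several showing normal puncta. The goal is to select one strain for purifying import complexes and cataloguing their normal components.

1. Lower Pex7 about tenfold in the candidates and parent, because excess carrier can conceal damage from the replacement.
2. Verify comparable amounts by blotting, and relax repression if parental import falters, so that the comparison is fair.
3. Remeasure peroxisome-to-cytosol ratios. Reject candidates that now lose PTS2 import while keeping PTS1 import, since their replacements impair the Pex7 pathway.
4. Compare pelleted with total Pex7 at native expression. Reject candidates enriched over the parent, because trapped carrier could distort your catalogue even when puncta look normal.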